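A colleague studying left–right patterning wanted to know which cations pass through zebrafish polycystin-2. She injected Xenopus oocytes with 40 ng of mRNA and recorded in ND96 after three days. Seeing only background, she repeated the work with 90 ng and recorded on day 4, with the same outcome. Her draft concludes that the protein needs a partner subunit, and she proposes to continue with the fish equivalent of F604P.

Both attempts ended too early to support that conclusion. Wild-type polycystin-2 alone can give measurable current after seven days, even when 90 ng yields nothing at days 3–5. The evidence comes from a single laboratory, using continuously shaken oocytes, so she must check that it carries over to her fish construct. The mutant is a poor shortcut, particularly for finding partners, because polycystin-1 can increase wild-type current yet decrease inward current through F604P.

1. Inject groups with 30, 60, 90 and 120 ng, treating 90 ng as the main condition. Include water controls and plenty of spares.
2. Culture for a full week. ND96 with antibiotic at 16–18 °C is reasonable, though not specifically validated. Sample on day 5, but reserve the main session for day 7.
3. Record in buffered 100 mM NaCl with no added calcium, since the calcium in ND96 reduces the current. From −50 mV, apply 400 ms steps between −100 and +100 mV at 20 mV intervals, measuring at the end of each.
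4. Choose a condition that leaves cells healthy and clearly exceeds controls of equal age.
5. Exclude leak by co-injecting the equivalent of the dominant-negative pore mutant D643K at a 1:1 mRNA ratio. It should suppress the current and leave background unchanged on its own. This is the strongest identity check.
6. Overlay scaled current–voltage curves. Expect slight outward rectification, whereas endogenous current decays during depolarization and diverges above about +25 mV. Also stain an extracellular tag in unpermeabilized cells.
7. Measure reversal potentials in 100 mM chloride salts, adding 10 µM T16A(inh)-A01 to partly block calcium-activated chloride current. For equimolar monovalent ions, use P_X/P_Na = exp[F(E_X − E_Na)/RT], where E is the reversal potential in volts. The order to test for is K⁺ > Na⁺ > Ca²⁺ > NMDG⁺.

The answer will describe an overexpressed channel and will not establish its behavior in embryonic cilia.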